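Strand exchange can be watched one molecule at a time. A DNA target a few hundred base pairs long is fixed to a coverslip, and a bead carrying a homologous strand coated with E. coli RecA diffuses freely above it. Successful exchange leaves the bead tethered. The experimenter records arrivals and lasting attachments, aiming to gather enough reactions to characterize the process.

Yield depends heavily on the target's ends. Blunt duplexes, although reactive in bulk, give almost nothing here at pH 7.5, and tether only about one encounter in twenty at pH 6.5. Instead, pair the anchored strand with a shorter outgoing strand, leaving 35–40 nucleotides complementary to the invader exposed at both ends, and gel-purify the hybrid. Expect roughly 10–20% of encounters to become stable, with little capture without RecA. Evidence is limited, so verify both rates in a pilot. Because tails may permit initiation by annealing, they may not suit questions about entry into intact duplex.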